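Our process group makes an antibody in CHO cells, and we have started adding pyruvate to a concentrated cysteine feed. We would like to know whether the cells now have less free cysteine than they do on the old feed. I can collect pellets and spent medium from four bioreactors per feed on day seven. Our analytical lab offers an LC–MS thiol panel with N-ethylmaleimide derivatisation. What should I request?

Request an underivatised extraction in 80% methanol. The panel's reagent frees cysteine held reversibly by pyruvate, so your feeds could look identical despite different free pools. Have the lab measure 1DC and 3GC, the stable thioethers that cells form from cysteine and triose phosphates. Divide each by its labelled standard, adjust for cell volume and express the new feed relative to the old. Measure triose phosphates and exported conjugates too, since either can distort this comparison. These surrogates accumulate and cannot give concentrations. They are unproven in CHO cultures, so test their response to graded cysteine feeding first.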